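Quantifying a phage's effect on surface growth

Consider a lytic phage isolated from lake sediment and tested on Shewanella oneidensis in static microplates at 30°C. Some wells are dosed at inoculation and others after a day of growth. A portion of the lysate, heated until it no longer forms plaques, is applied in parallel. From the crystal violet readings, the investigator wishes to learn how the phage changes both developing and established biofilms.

Both questions require reference wells given an equal volume of plain medium. Although noninfectious, heated lysate can raise attached biomass. Taken as the baseline, it then understates stimulation, overstates removal, and may turn a gain into an apparent loss.

For each experiment and dosing time, divide the blank-corrected mean of the live-phage wells by that of the medium wells. Subtract one and multiply by 100 to obtain percent change. Analyze heated lysate identically, as a treatment in its own right. Because published experience is uneven, use this second value to check whether it is neutral in your system.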